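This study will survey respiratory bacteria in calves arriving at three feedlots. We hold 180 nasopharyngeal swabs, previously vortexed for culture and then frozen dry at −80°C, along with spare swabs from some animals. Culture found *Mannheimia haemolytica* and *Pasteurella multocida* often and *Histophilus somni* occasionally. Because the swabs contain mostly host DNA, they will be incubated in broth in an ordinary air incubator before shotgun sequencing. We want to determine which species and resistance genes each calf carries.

Harvest time will be fixed from species-specific curves in known positives before survey swabs are processed. Total 16S is an unsuitable guide because it can level off around 10 hours, while *H. somni* may rise severalfold afterward.

1. We will retain all three targets. Despite its pure-culture need for CO₂ and supplements, *H. somni* can increase from swabs in aerated broth.
2. We will select spare swabs that were culture-positive and culture-negative for each species, including every available *H. somni* positive.
3. Each head will be incubated individually in 14 mL of brain heart infusion with 1% glucose at 35°C, stirred vigorously under an air-permeable seal.
4. We will pellet 1 mL at 0, 8, 10, 12, 14 and 16 hours, then run species-specific and 16S qPCR. Equal DNA input measures each target's share of total DNA, so copies per milliliter will require correction for dilution and yield.
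5. Each species will be plotted separately by original culture status. A pooled median could fall even while the few positives rise.
6. We will choose the time when the targets are jointly highest, checking that positives separate from negatives. We expect about 14 hours, since *M. haemolytica* levels off near 8 and the others peak late. That expectation rests on little evidence, and we will extend the series if a target is still climbing.
7. After sequencing, coverage will be calculated as bases assigned to a species divided by its genome size. Resistance genes missing at low coverage will be reported as undetermined.
8. Read cutoffs will be set for each species and validated against culture on separate samples, because reusing the same samples overstates agreement.

Incubation distorts community proportions, so we will not estimate original abundance. We will also make no claim that *Mycoplasma bovis* is absent, since it enriches poorly under these conditions.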